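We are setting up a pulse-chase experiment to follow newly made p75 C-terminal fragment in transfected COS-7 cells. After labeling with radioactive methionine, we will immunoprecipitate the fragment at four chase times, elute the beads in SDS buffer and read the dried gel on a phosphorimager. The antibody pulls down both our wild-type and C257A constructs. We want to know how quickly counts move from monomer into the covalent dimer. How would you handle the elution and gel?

The usual choice is to elute without reductant to protect the disulfide, but p75-CTF can then spread into a smear with little monomer, probably because it aggregates. A phosphorimager cannot assign those displaced counts to the right band, so dimerization may look further along than it is.

Elute in SDS buffer containing 1% β-mercaptoethanol instead. The transmembrane Cys257 link withstands this smear-clearing dose, whereas conventional 5% buffer may cleave it. Equimolar DTT is not a safe replacement.

Stop each chase by cold lysis with protease inhibitors and 10 mM iodoacetamide. After washing the beads, match elution time and heating exactly across tubes. Divide counts near 50 kDa by counts at 25–30 kDa, and interpret the trend without claiming absolute cellular proportions.

Support for 1% is limited to one laboratory's blots. Before the chase, split a precipitate among 0%, 1% and 5%, skipping lanes between them. Adjust downward for lost dimer or slightly upward for lingering smear, and record the final value. Your C257A sample and a fully reduced eluate should both lack dimer.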